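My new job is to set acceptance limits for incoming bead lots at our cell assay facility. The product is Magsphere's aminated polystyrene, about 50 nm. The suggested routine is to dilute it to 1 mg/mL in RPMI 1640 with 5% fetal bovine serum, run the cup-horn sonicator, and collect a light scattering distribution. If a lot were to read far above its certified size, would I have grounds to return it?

These distributions come from flickering light scattered by diffusing objects, and big objects contribute disproportionately. I'll therefore be measuring whatever my preparation leaves in the cuvette, with any clumps emphasized.

That rules out the suggested routine. Cup-horn sonication aggregates this product in this medium, whereas vortexing leaves it mostly single. I could return a perfectly sound lot for damage I'd done myself. I can't say whether serum is required for the effect, so leaving it out is no dependable escape.

My limits need to describe freshly vortexed beads. I expect one main peak near the bead size, somewhat enlarged by serum proteins, and occasional pairs and triplets. The polydispersity index, which expresses the spread of sizes, should be around 0.2, higher than in water. A bead-free medium blank will identify serum peaks, and electron microscopy will confirm that singles dominate.

Timing matters too, since a day at 37°C broadens the distribution considerably even after vortexing. I'll specify vortexing only, with immediate measurement, and judge every lot on that reading.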